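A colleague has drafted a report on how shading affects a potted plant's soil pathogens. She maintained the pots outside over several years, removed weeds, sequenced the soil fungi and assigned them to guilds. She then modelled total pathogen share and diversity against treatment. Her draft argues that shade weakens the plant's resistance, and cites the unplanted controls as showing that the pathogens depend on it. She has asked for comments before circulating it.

The argument reaches resistance before establishing which fungi changed or what they infect. Shade can favour moss, ordinary weeding leaves it in place, and a fungus parasitising it receives the same guild label as one attacking the study plant. One such taxon could account for most of a treatment effect. The controls do not close this gap, because leaving out the plant also alters the surface and what colonises it.

The revision needs a table listing each taxon's shaded-minus-unshaded difference in average relative abundance, divided by the corresponding guild difference. The top entries need verified names and documented hosts. She should then run both models again, dropping the dominant taxon and, separately, any specialists on other plants, and show how the effect sizes move. Diversity is included because one abundant taxon depresses evenness. Any notes on moss cover would help with interpretation.

Resistance remains a hypothesis worth testing if the response lies with credible pathogens of her plant, even one dominant species. If it rests on a parasite of something else, the claim should be narrowed to that organism's response to shade.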